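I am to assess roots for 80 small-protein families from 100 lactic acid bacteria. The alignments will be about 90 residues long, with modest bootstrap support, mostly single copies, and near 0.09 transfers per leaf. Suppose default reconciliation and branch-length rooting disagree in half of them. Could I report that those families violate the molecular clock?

That would treat as my standard a method that must explain every discrepancy, real or not, with an event. Noise then gets interpreted as history, and inexpensive events probably let it favour the wrong answer.

My short alignments will yield misplaced branches, which reconciliation can read as transfers. Tree error typically shifts its root by an extra half node or more, while scarcely troubling branch-length methods. I could be blaming the clock for reconciliation's own mistakes. Far heavier transfer would drag its roots tipward as well.

Costs of 1/2/5 for loss, duplication and transfer root better than the default 1/2/3, even on reconstructed trees, so I'll use them for the comparison. But the rough allowance of 0.1 transfers per leaf applies only to nearly perfect trees. Mine get the 0.05 limit and exceed it. I'll report minimal ancestor deviation roots, and test rate constancy directly on the alignments before claiming anything about clocks.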